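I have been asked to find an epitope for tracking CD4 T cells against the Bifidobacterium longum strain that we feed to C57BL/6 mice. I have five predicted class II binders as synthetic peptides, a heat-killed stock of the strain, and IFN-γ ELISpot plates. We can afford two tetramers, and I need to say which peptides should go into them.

My first thought is to inject bacteria, but that response would probably scatter over so many epitopes that a useful one could look negative. I will immunize with one peptide per group in adjuvant to expand its rare cells. Their CD4 cells, with irradiated naive splenocytes, then get peptide, killed bacteria or nothing. The bacterial wells test natural processing. After background subtraction, both responses must exceed those of adjuvant-only mice. Support for this comes from just one species, so I will confirm by tetramer staining in fed and sham-fed animals.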